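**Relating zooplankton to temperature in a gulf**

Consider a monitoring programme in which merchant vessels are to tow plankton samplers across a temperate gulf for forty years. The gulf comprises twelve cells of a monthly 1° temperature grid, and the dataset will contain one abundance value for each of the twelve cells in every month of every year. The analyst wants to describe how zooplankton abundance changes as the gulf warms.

The usual approach reads the abundance trend against regional warming, and its flaw is that the samples need not share that warming. In open North Atlantic ship records, sampled locations can stay flat or cool while their province warms. That requires the sampled places and times to differ from the full grid.

Here every cell contributes equally in every month. The sampled temperatures and the regional temperatures are the same dataset, so their trends are identical. Fit abundance against month, latitude and year, and interpret the year trend against the gulf's warming rate.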